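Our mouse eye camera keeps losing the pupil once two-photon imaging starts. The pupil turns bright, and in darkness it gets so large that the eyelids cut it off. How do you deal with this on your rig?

The bright pupil is almost certainly infrared laser light passing through the brain and out of the eye, while the dilation comes from darkness. I'd shrink the pupil with a little light and track the glow.

1. Add a dim, steady light, such as a grey screen or a blue or UV LED near the eye. Raise it until the resting pupil is about a third to half of the eye opening and stays clear of the lids during running. Keep it constant across sessions.
2. Shield the objective with a black cone or tape. Check for leaks by toggling the light with the laser shuttered, starting at low PMT gain.
3. Set camera exposure with the laser scanning so the pupil doesn't saturate, and switch to bright-pupil detection. If you also need tracking with the laser off, use 850 nm illumination with a matching bandpass filter that blocks your laser wavelength, which restores a dark pupil when imaging at around 920 nm.
4. If clipping remains, or the experiment requires darkness, train DeepLabCut on eight pupil edge points in about 200 varied frames. Fit a circle or ellipse to the confident points, and mark frames with too little visible edge as missing.

If you keep the glow, its onset and offset give you a handy check on synchronisation with imaging.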